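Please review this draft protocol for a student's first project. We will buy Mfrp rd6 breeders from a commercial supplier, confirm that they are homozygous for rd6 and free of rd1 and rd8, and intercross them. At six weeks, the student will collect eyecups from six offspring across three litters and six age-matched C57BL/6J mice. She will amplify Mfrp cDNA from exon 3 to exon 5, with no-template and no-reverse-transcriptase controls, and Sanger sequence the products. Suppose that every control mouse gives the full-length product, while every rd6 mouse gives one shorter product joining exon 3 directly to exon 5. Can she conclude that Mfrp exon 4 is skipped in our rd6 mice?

The claim concerns the structure of a transcript, so the test is whether anything other than exon skipping could plausibly produce a sequenced junction between exons 3 and 5. The rd6 allele is a small deletion at the splice donor following exon 4, which makes skipping the expected consequence. Confirmed homozygous breeders will give homozygous offspring, and excluding rd1 and rd8 removes two common retinal confounders.

Tissue availability is not a serious concern. Mfrp is expressed in the retinal pigment epithelium, which eyecups contain, and the slow photoreceptor degeneration in rd6 does not remove that tissue by six weeks. Genomic DNA would retain the introns and could not supply an exact exon junction, while the two negative controls cover DNA carryover and reagent contamination.

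Reverse transcription and PCR can occasionally generate deletions, but such an artefact would not credibly land on the precise splice boundaries in all six mutants and none of the six controls. PCR also favours shorter products, so a minor full-length or intron-retaining transcript could go undetected. That would matter for a claim that every transcript lacks exon 4, but it cannot undermine the finding that the skipped transcript is present. The controls also show that the primers amplify the full-length form.

Finally, the controls are not littermates, so background differences could matter for a subtle quantitative phenotype. Here the outcome is a discrete sequence change, reproduced across three litters, in the exon next to a known splice-site mutation.

None of these risks materially threatens the stated conclusion. The protocol can go ahead as written, and with those results she can conclude that Mfrp exon 4 is skipped in the rd6 mice.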